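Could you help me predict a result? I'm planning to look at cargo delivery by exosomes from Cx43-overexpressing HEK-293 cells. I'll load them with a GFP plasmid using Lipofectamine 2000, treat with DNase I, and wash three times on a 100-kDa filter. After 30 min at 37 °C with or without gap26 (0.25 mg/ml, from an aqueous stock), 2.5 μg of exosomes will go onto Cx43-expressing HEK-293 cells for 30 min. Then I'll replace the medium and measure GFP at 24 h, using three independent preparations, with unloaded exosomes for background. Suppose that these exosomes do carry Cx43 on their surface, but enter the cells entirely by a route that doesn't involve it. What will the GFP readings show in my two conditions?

I'll trace what gap26 could act on. It mimics part of an extracellular loop of Cx43 and interferes with channel function and docking. If entry doesn't involve Cx43, the peptide can bind the exosomes without stopping delivery, and a plasmid is far too large to pass through a connexin pore anyway.

Could it lower GFP nonspecifically? The dose is roughly 160 μM, which is within the usual working range for this peptide. It comes from water, so there is no organic solvent effect, and it is a short peptide with little net charge. The cells see it for only 30 minutes, followed by almost a day in fresh medium. To mimic a block, it would need to substantially impair general uptake during that window or cause lasting toxicity, and I see little reason to expect either. A scrambled peptide would be a useful check if a drop did appear.

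I also need to consider what actually carries the plasmid. Lipofectamine complexes protect DNA from DNase and are retained by a 100-kDa filter, so they could survive the cleanup and supply much or even most of the GFP. Unloaded exosomes won't reveal that. However, lipoplex uptake doesn't require Cx43 either, so this affects the brightness and its attribution without separating the two conditions.

I therefore predict GFP above the unloaded background in both conditions, at about the same level with and without gap26, giving a ratio near one within preparation-to-preparation scatter. The absolute signal may be modest after such a short exposure. Before attributing that signal to exosomes, or using the equal readings as evidence about how they enter, I would take plasmid and Lipofectamine without exosomes through the same digestion and washes.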